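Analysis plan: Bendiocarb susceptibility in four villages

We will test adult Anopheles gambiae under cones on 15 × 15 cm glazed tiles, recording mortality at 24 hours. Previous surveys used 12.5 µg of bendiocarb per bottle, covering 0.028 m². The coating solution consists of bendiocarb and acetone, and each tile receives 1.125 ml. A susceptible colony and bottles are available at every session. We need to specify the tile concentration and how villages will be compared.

Bottle doses lose much of their potency on tiles when the insecticide needs the adjuvant MERO, as clothianidin does. Our bendiocarb is in plain acetone, so we will match the dose by area. Dividing 0.0125 mg by 0.028 m² gives 0.446 mg/m², which requires 1.125 ml of about 0.0089 mg/ml per tile.

We will compare village mortalities with binomial confidence intervals, running the usual solvent and susceptible controls. Because tile discriminating doses are unvalidated, the accompanying standard bottles will determine formal resistance status.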